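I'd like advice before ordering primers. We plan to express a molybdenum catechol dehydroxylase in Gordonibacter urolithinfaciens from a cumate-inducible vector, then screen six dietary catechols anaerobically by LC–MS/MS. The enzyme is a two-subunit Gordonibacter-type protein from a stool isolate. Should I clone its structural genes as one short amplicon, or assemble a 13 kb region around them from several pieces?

Moving only an enzyme's recognisable subunits can cut it off from partners that annotation overlooks. That matters when the enzyme relies on dedicated helpers which the recipient can't supply. Eggerthella dopamine dehydroxylase appears to be such a case: in your host it is inactive without five accessory genes from its own cluster, including two annotated only as helicase-domain and hypothetical. For that three-subunit family, I would take every co-induced neighbour.

Yours, though, belongs to the two-subunit Gordonibacter type, which can be expressed in this host without transferring those accessory sets. The reason for the long assembly doesn't apply.

Order primers for the short amplicon. Put both structural genes behind the cumate promoter, induce, and run your six substrates with the usual empty-vector control.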